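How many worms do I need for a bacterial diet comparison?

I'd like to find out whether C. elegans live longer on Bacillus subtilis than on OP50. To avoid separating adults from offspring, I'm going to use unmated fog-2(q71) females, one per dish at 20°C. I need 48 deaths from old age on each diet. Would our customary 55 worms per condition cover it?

A worm gives you an old-age death only by escaping every earlier way of dying, and most of these females won't. On OP50 at 20°C, expect over half to rupture at the vulva, leaving about 40–45%. Your 55 controls would yield roughly 22–25 usable deaths. Briefly mating them wouldn't rescue the numbers, because about half would then die from eggs hatching internally.

Those figures apply to OP50, so check them on Bacillus before relying on them. They also differ between labs, which makes your controls worth checking too. Follow about 30 unmated females on each diet until all are dead, noting the day and cause of every loss. Score rupture when the intestine comes out through the vulva.

In the eventual paper, say that the lifespans describe worms that escaped rupture, and show the comparison again with ruptures counted as deaths. A bigger cohort won't remove that selection.

Pencil in 48/0.40 = 120 worms per diet, then replace 0.40 with each diet's pilot fraction, rounded down for safety.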